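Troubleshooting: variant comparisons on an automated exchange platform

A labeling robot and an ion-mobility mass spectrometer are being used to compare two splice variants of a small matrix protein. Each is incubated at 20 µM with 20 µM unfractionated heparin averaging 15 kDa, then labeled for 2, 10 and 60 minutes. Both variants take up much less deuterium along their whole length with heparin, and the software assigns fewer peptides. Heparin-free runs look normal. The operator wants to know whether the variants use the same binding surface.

Likely cause: There may be too much heparin, even at 1:1. Each long chain can recruit multiple proteins and may promote aggregation, which spreads protection and costs peptides. This happens in the vial, so ion mobility cannot undo it.

Remedy: Titrate each variant separately, beginning with protein in excess.

1. Load vials at 5:1 and 2:1 protein to chains, plus a protein-only control. Calculate mg/mL heparin as µM protein × kDa per chain / (1000 × ratio). Here the doses are 0.06 and 0.15 mg/mL.
2. Verify binding in the labeling buffer, for instance by gel filtration, since salt weakens it.
3. Add a time point no longer than 30 seconds, by hand if necessary. A two-minute label may miss the footprint.
4. Review coverage, uptake and raw envelopes in the deuterated runs. Inspect double envelopes before the software averages them.
5. Settle on the smallest dose that preserves coverage and reproducibly protects discrete regions. Reduce it if protection remains global, or raise it slowly if none appears.

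Limits: This remedy rests on thin, mixed evidence. Check that peptides return and protection narrows before comparing variants, and confirm any differing site by mutagenesis.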